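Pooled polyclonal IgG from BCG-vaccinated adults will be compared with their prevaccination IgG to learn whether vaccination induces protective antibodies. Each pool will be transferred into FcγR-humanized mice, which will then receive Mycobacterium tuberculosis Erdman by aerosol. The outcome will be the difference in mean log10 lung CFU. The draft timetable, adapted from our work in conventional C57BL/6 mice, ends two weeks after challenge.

Lung counts arise from bacterial growth in a particular host, and untreated humanized mice lag wild-type mice at week two, closing the distance by week four. The drafted endpoint could therefore obscure a modest benefit.

We will start from a regimen that works for monoclonal IgG1: about 18 CFU, 50 μg intraperitoneally on days −1 and 10, and lungs on day 21. Because that dose is unproven for these pools, the protective human IgG1 P1AM25 will serve as a check on the assay. The primary comparison will use day 21 counts.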